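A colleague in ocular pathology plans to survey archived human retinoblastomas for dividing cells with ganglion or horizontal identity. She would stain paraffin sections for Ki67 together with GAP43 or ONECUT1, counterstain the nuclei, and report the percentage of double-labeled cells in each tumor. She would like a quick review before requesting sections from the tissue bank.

Add a cone marker to both panels, and read it in each cell before assigning a neuronal identity. Cycling cone precursors in patient retinoblastomas transcribe GAP43 or ONECUT1, so neither marker paired with Ki67 establishes that a ganglion or horizontal cell is dividing. In RB1-null organoids, the same kind of overlap with SNCG and PROX1 makes those neurons appear to multiply while their sequenced share falls.

RXRγ is a reasonable first choice, though its use for correcting counts has not been validated. She should confirm that it labels tumor cells and spares ganglion and horizontal cells in control retina, and try CRX or OTX2 if it does not.

All four stains must share one section, since serial sections cannot settle what an individual cell is. She should score z-stacks, regard lineage-positive, cone-negative cells as candidate neurons, and reserve slides for a VSX2 panel to flag likely progenitors among the cycling candidates. The tissue request can proceed on that basis, with cone-positive cells given their own column in the results.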